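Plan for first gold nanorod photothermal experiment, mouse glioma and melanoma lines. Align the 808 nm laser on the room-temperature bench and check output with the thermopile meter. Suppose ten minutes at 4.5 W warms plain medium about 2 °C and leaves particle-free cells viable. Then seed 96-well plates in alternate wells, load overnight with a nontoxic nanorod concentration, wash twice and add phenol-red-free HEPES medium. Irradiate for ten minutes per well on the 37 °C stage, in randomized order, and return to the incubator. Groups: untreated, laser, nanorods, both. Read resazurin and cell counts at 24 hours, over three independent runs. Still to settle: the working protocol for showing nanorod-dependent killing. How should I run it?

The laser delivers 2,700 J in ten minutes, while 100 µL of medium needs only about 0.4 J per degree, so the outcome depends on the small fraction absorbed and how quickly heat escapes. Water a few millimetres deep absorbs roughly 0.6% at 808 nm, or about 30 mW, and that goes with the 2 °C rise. From 37 °C, that predicts about 39 °C for the medium as a whole. What does this estimate leave out? It does not give the temperature of the illuminated well floor, where the cells sit. Extra warming there could go unnoticed from a 22 °C start, yet matter on the stage, since injury begins in the low forties. No particle-free cells have been tested under that condition.

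The heat budget takes me no further. It appears from a small amount of experimental data, rather than from calculation, that tolerated power can be severalfold lower at 37 °C even when the bulk reading predicts safety. The mechanism is unproven and thresholds will vary between rigs. I would therefore expect 4.5 W to risk substantial killing without nanorods, leaving you unable to show that killing depends on them.

Before the main experiment, irradiate particle-free wells of each line on the warm stage for ten minutes at 0, 0.5, 1, 1.5, 2 and 2.5 W. Take a power at which both lines retain at least 90% of control resazurin signal and cell number at 24 hours, and use it for the four-group comparison.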